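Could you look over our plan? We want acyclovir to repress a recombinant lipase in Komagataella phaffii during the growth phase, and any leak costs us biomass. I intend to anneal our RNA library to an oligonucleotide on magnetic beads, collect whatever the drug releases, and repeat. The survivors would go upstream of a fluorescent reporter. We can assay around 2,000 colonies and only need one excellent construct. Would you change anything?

Add a separate column SELEX arm, and reserve most of your colonies for its late rounds. Your current scheme, Capture-SELEX, only recovers RNAs that first pair with the bead oligonucleotide. An aptamer that uses the docking sequence in its own structure washes away, even if it would be your tightest repressor.

Put half the library through roughly seven capture rounds. Give the rest about ten rounds on immobilised acyclovir, with a blank-resin preclear, twelve column volumes of washing and elution at around 500 µM. Save every pool.

Presort transformants for expression, then assay about 100 each from capture rounds five and seven and column rounds six, eight and ten. Normalise to a constitutive second fluorophore and rank individuals by untreated over treated signal. Once capture returns duplicates, switch entirely to the late column pools, however flat their medians. Allow 3/f colonies for 95% odds of meeting a hit of frequency f, or 1,200 for one in 400. Confirm outliers by retransformation.

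Support for this is limited, so compare both arms' best in your host. If coupling masks acyclovir's binding groups, stay with capture alone.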